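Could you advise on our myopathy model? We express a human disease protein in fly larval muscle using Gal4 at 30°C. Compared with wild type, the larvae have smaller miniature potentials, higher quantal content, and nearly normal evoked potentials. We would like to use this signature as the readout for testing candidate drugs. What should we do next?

Record heterozygous driver-only larvae reared alongside your model and wild type, and make them your baseline. At 30°C, muscle Gal4 alone can shrink miniatures by about a third and raise quantal content by about half, which could explain your whole signature. Few stocks have been checked, so measure your own offset.

Calculate quantal content per junction as mean evoked divided by mean miniature amplitude. Pursue differences from the driver control even when the values match wild type. Because heat can limit compensation, confirm release defects at 25°C, with expression verified, before testing drugs.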